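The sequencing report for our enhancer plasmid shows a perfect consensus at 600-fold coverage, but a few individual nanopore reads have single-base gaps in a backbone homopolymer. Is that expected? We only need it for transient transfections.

Yes, that's expected, and your plasmid is fine to use. Single-base deletions in homopolymers are the most familiar nanopore error. The current barely changes while a run of identical bases passes through the pore, so the basecaller has to estimate the length of the run and sometimes comes up one short. Longer runs are miscounted more often, and at 600-fold coverage you're bound to see some reads like this.

The consensus is what counts, and yours matches the design with far more coverage than you need. Even if a few molecules really did lack that base, a small minority with a slightly shorter backbone run would have no measurable effect on a transient enhancer assay. There's no reason to resequence, confirm by Sanger or pick another colony.

Go ahead and transfect. If you need more DNA, grow it from the same clone and save a glycerol stock. Prepare the enhancer plasmid and its controls with the same low-endotoxin kit, since differences in prep quality can easily shift reporter readings.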